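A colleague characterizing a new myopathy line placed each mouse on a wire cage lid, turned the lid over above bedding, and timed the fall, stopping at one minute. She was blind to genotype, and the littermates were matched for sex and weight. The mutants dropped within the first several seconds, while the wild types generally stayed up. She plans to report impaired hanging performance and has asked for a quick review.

Her conclusion stands. Lid times mislead when weak mice last as long as healthy ones by staying still and anchoring themselves with their hind paws and tails. That situation calls for scoring their posture and moving to a thin rod. Her mutants fall almost at once, so the lid has already exposed the deficit, and a harder task is unnecessary. She should compare the times, treating those that reached one minute as censored, and report the impairment as planned. Her wording is appropriate, since hanging involves more than muscle force.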